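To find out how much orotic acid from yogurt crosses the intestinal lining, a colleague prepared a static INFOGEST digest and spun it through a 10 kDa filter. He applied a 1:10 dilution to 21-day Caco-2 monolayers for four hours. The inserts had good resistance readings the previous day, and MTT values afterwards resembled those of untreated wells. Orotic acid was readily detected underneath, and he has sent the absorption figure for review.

Repeat the experiment with a 3 kDa filtrate, measuring transepithelial electrical resistance (TEER) immediately before and after exposure. At 1:10, a 10 kDa filtrate can make monolayers leaky without lowering MTT values. Yesterday's resistance says nothing about that, so his figure may include substantial leakage.

He should centrifuge fresh yogurt and water digests for 10 minutes at 4,500 × g, then ultrafilter for 60 minutes at 4,000 × g, both at 4°C. Orotic acid should be assayed on either side of this step. After 0.22 µm filtration, he should dilute 1:10 in DMEM without serum or phenol red.

The acceptance score is 100 × (treated after / treated before) / (medium-only after / medium-only before). Both this TEER score and viability must be at least 80% of control. A failing water digest implicates the digestive fluids, while failure of yogurt alone implicates the food. Either calls for more dilution.

Not every laboratory sees the same pattern, so he needs this four-hour check on his own cells, and a separate one before trying 1:5.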